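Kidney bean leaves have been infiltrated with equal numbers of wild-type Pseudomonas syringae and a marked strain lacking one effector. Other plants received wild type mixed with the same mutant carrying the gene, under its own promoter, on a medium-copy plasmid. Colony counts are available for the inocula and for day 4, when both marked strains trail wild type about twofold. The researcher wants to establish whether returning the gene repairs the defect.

A strain ratio in a leaf records only the growth and death that have occurred before harvest. If the test strain changes by a factor T(t) and wild type by W(t), then

CI(t) = (test/wild type at time t) ÷ (test/wild type initially) = T(t)/W(t).

Thus log CI, the log competitive index, is the accumulated difference in net log growth. A complemented strain that lags and later catches up will initially resemble the mutant. Plasmid-complemented strains can behave this way even with native promoters, although the cause is untested and examples are few.

It follows that day 4 cannot establish failure. Sample rapid growth, plateau onset and the late plateau, fixing the last as the primary endpoint. For bean given 5 × 10⁴ CFU/ml, try days 4, 7 and 14, and confirm those phases with wild-type counts.

Because the mutant might also catch up unaided, measure both competitions every time, at least in triplicate in three experiments. Rescue requires a complemented log CI significantly above a mutant log CI that remains negative. It is partial if still below zero, and apparently complete if a tight confidence interval includes zero.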